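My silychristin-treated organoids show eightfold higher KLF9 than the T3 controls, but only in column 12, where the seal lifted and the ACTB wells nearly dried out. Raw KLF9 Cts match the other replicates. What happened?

The eightfold rise is almost certainly a normalization artifact. Evaporation impaired the ACTB reactions, and an ACTB Ct three cycles late makes unchanged KLF9 look eight times higher. Compare the raw ACTB Cts in column 12 with the other replicates to confirm it.

Exclude those wells, record the seal failure, and rerun both genes from the same cDNA alongside the T3 controls. If the cDNA and RNA are gone, use the unaffected replicates or a second reference gene from intact wells. You don't need to repeat the organoid treatment.

For the rerun, press the seal firmly along the edges with an applicator, spin the plate, and spread each group across columns.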